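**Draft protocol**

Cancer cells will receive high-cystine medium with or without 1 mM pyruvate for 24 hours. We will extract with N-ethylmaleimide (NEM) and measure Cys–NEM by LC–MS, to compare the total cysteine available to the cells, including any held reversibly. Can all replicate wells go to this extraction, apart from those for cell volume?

**Comments**

A signal with several sources can exaggerate one of them, as when acids brought in with food are credited to fermenting gut bacteria. NEM does release cysteine from pyruvate, which can hide a drop in the free pool. But that misleads only if the released material lies outside the quantity sought. You want the total, so it belongs in your answer. Allocate the wells as planned.

1. Wash twice with ice-cold saline.
2. Scrape into 500 µL of 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7.
3. Spin at 17,000 × g for five minutes at 4°C.
4. Dry, reconstitute in proportion to cell volume, and report Cys–NEM as total available cysteine.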